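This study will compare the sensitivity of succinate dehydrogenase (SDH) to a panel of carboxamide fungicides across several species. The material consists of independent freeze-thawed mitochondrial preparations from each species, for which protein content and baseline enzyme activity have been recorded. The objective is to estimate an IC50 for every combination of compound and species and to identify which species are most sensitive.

The primary endpoint will be inhibition of succinate:cytochrome c reductase with no quinone added. The customary dichlorophenolindophenol assay is unsuitable because its decylubiquinone competes with carboxamides, raising IC50s by factors that may differ among species.

Preparations will be adjusted to comparable uninhibited SDH activity, because activity affects IC50 and is not fixed by protein content. The medium will contain 25 mM phosphate at pH 7.4, 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone. Antimycin will be excluded because the reaction requires complex III.

Samples will be preincubated first with succinate and then with inhibitor at uniform DMSO. Doses will extend from the nanomolar range to several hundred micromolar, within solubility limits. Reactions will be initiated with 45 µM oxidized cytochrome c and monitored at 550 nm. After subtraction of the rate in 15 mM malonate, data will be fitted to v/v0 = 1/(1 + ([I]/IC50)^h), where v0 denotes the vehicle rate and h the slope.

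Every combination will also be titrated with 20 mM glycerol-3-phosphate as the substrate. This pathway shares endogenous quinone and complex III but is independent of SDH. Inhibition will be attributed to SDH when the control IC50 is much higher, with a gap above tenfold expected in most cases.

Any inhibition of the control pathway will prompt separate assays of its dehydrogenase and of antimycin-sensitive decylubiquinol:cytochrome c reductase. Values from the latter will be considered indicative because quinol must be supplied. Where either control IC50 approaches the primary value, both complexes will be reported as possible contributors.

Since the magnitude of competition at SDH remains uncertain, additional vehicle and partly inhibited reactions will receive 80 µM decylubiquinone. A decline in percent inhibition will support competition.

Estimates will apply to the coupled pathway under these conditions and will not be interpreted as binding constants or organism toxicity. A defined quinone titration will be substituted if Ki is required, purified enzyme is used, or complex III is defective or the more sensitive target.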